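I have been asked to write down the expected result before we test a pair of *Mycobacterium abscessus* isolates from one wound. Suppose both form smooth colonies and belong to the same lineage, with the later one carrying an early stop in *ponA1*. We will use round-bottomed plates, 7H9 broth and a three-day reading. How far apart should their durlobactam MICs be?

I am being asked to turn a genotype into a number from one particular assay. But the size of a mutation's effect can depend on how the cells are grown, and a large effect under one condition may shrink to nothing under another. I need to know how this change behaves in this format.

The stop probably eliminates PonA1, a penicillin-binding protein. I could not deduce the consequence, but in laboratory strains its loss takes the durlobactam MIC on agar from about 8 mg/L to above 128. In 7H9 broth, the MIC stays around 4 to 8 mg/L. Surface growth might alter the cell wall or drug entry, though the cause remains unknown. So I expect our plates to show a twofold difference or none, which could easily persuade us that the stop is harmless.

My prediction will say that an unchanged broth MIC cannot exclude resistance, and that I suspect a large rise on agar, allowing for our different strain background. To find out, I will spot both isolates and the type strain on 7H10, using 15 µL at an OD600 of 0.05. The twofold series will span 1 to at least 128 mg/L, with drug-free wells. After five days at 37 °C, I will divide the later MIC by the earlier one, and report reduced susceptibility if the ratio reaches four in independent runs.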